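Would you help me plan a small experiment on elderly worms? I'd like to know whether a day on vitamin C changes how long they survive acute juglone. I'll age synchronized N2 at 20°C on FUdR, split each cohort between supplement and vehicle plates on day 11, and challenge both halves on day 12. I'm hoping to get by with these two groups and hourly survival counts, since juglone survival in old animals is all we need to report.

The usual approach is two groups on one stressor, and its flaw appears when one group serves as a youthful baseline for the other. In N2 raised like yours, juglone resistance improves up to about day 3, and day 1 animals are more sensitive than day 12 animals. That pattern varies among labs, which is why people measuring decline check several ages and stressors for themselves.

Your groups, however, come from the same cohort and are both challenged on day 12. Whatever makes newly mature worms sensitive has no part in the comparison, so your design is right as it stands.

Grow at least three independent cohorts, adding 25 µM FUdR at adulthood. On day 11, divide each at random, allowing 20 worms per treatment. The next day, transfer both halves to fresh 240 µM juglone plates and count the living every hour. Compare the curves by repeated measures ANOVA, and report the difference from vehicle as the effect of vitamin C on juglone survival at day 12.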